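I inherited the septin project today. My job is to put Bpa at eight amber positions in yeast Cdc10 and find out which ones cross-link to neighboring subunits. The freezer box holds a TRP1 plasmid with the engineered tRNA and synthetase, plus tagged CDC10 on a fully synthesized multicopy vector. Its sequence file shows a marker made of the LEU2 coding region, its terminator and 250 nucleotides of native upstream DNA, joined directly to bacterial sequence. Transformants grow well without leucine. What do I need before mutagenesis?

Shifted bands arise when Bpa enters at the amber codon and light bonds it to a neighbor, so poor incorporation would hide contacts from me. That reportedly happens with pESC-LEU, whose marker fragment includes a leucine tRNA gene starting 463 nucleotides before the LEU2 start codon. With that vector, I would first delete the HpaI–SfoI segment.

My marker keeps only 250 upstream nucleotides, which leaves the tRNA gene out. I have nothing to repair. I will make the amber mutants in this backbone and run the usual controls omitting Bpa or light.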